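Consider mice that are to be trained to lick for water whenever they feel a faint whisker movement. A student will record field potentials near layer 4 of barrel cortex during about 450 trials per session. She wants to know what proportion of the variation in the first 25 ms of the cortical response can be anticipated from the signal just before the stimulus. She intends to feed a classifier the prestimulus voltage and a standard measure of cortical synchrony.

**Why might the standard measure mislead her?**

It divides 1–5 Hz power by 1–50 Hz power, a definition taken from anesthetized recordings. In awake mice receiving passive whisker deflections, it understates predictability. Tuning the numerator band per recording, typically to about 1–27 Hz, raises held-out variance explained by about half. A low score could therefore reflect her choice of band.

**How does she tune it?**

She reserves 30% of the trials. From each 2-s prestimulus spectrum she calculates ratios whose numerators start at 1 Hz and end anywhere from 5 to 40 Hz, keeping the denominator fixed. She pairs each with activation, the mean voltage in the last 10 prestimulus milliseconds minus the mean from −1000 to −200 ms. Five-fold cross-validation on the remaining 70% selects the band.

**Which band should she finally use?**

The benefit during task performance is unsettled, so she should score 1–5 Hz, fixed 1–27 Hz and the tuned band on identical reserved trials. She then adopts the simplest one that matches the best score and reports its variance explained.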